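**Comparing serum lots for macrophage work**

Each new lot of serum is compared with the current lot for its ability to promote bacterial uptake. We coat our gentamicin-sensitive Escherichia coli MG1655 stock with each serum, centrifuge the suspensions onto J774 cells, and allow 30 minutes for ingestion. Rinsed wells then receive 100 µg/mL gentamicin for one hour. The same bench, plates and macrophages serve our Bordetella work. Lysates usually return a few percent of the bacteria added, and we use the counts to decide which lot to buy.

A quick ranking by raw colony count could favor a lot merely because its suspension held more live bacteria. Correct for input and otherwise follow the standard procedure.

1. **Plate each coated inoculum.** Serum can change viability, so each lot needs its own denominator.
2. **Retain the spin.** It synchronizes contact. Omitting it matters for cytotoxic bacteria, which make macrophages permeable to antibiotic, but MG1655 does not do this under these conditions.
3. **Leave gentamicin at 100 µg/mL.** Doses near 1 mg/mL belong to cases such as a half-hour treatment of B. bronchiseptica, where rare external survivors can swamp a recovery of 0.01%. Here a susceptible enteric organism gets a full hour, and the signal is hundreds of times larger. The routine cell-free control is sufficient.
4. **Wash, lyse with 0.5% Triton X-100, and plate dilutions.** Washing prevents drug carryover from suppressing colonies.
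5. **Compare lots by 100 × recovered count / input count.** Use independent runs, and accept a lot that falls within the current serum's normal range.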